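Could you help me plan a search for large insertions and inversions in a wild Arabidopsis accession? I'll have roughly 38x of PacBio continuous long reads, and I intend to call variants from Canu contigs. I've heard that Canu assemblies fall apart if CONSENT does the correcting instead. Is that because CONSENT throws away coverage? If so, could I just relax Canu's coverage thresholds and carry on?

The effect is real: expect NGA50 to shrink more than tenfold and about a third of the assembly to disappear, taking with it variants you want to call. The reason is unknown. Lost coverage is one possibility, and a poor match between Canu's settings and those reads is another, so looser thresholds would be a guess.

What does work is giving Canu your raw reads with its built-in correction on, which recovers both length and contiguity. Assemble that way, polish, and align those contigs to the reference to call your variants.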